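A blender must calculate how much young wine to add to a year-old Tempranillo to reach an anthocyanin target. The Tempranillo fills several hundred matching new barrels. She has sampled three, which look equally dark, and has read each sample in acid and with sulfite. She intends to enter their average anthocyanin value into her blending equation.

Each value arises as total pigment color minus scaled sulfite-resistant color. Aging shrinks that difference, magnifying its relative scatter, so its between-barrel coefficient of variation (CV) can be 30–50%, tenfold that of color intensity. The blend calculation inherits the mean's 95% uncertainty, t × CV/√n. Reaching ±15% thus requires n = (t × CV/15)², or about 30 barrels at 40%. First, try liquid chromatography or the pH-differential assay on shared barrel samples. Limited evidence from other wines suggests 3–10%, for unknown reasons. If that holds here, about five barrels suffice.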